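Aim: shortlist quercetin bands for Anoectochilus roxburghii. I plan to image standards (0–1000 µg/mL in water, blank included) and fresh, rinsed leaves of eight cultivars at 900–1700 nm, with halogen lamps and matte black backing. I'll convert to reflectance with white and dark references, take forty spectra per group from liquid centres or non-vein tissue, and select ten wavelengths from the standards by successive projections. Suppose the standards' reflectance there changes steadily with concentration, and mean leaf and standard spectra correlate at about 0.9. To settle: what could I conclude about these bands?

The first question is what changes across the standards. Quercetin dissolves in water at only a few micrograms per millilitre, roughly, so most of this series would be suspensions. More particles scatter more light back from a sample over black backing, which can produce a steady reflectance trend without any quercetin-specific absorption. Even 1000 µg/mL is only 0.1% by mass, so its weak overtone bands would be dwarfed by water absorption and scattering. Successive projections will still return ten wavelengths, because it selects for low redundancy without establishing chemical origin.

The correlation offers no independent support. Fresh leaves and standards are both mostly water, sharing features near 970, 1200 and 1450 nm. The blank would probably correlate with the leaves about equally well. Leaf quercetin is also largely present as glycosides within cells, so suspension scattering would not transfer.

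The bands could therefore be said only to track this suspension series, most likely through turbidity, and not to be quercetin bands in leaves. Compare the blank's correlation and check whether filtering the standards removes the trend. For a useful shortlist, select wavelengths against HPLC-measured quercetin in the imaged leaves, accounting for water content and using dry quercetin's spectrum to support assignments.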